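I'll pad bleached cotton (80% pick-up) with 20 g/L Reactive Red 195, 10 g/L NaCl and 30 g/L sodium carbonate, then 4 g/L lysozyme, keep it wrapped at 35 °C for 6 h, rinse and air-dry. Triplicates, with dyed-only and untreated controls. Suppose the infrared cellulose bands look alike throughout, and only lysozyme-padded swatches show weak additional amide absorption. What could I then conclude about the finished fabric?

The straightforward reading is that lysozyme remains on the fabric after rinsing and the cellulose is essentially unchanged. Extra amide absorption, expected near 1650 and 1540 cm⁻¹, points to protein because the dyed-only swatches lack it. Weak bands suit the loading: at a similar pick-up, 4 g/L supplies only about 0.3% of the fabric weight.

Could six alkaline hours plus the enzyme have altered the crystalline support as well? That would require swelling of the crystallites, as in mercerisation, which takes several molar sodium hydroxide. This carbonate is about 0.28 M, at roughly pH 11 to 11.5, and at 35 °C it provides mild, ordinary reactive dyeing conditions. Lysozyme cleaves peptidoglycan and has no meaningful activity on crystalline cellulose. Neither treatment can plausibly reorganise the fibre, and the matching cellulose bands agree with that.

The first reading holds. The finished fabric is dyed cotton carrying a small amount of rinse-resistant lysozyme, with no detectable change to its cellulose structure.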